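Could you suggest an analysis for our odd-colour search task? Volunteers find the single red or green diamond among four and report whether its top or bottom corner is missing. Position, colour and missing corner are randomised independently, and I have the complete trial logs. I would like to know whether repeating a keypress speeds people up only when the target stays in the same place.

Look several trials back. The benefit can seem confined to one place on consecutive trials while older responses help elsewhere.

Before removing errors, code lags k = 1 to 8. Set R_k to +0.5 for a matching response and −0.5 otherwise, and code colour likewise. Record whether the current target's location then held a target, a distractor or nothing.

Regress reaction time on response, location category, their interaction and colour for all lags together, letting effects vary by volunteer. Estimate the different-position benefit at lag one and over an older window chosen beforehand, then test their difference. Strict specificity requires both confidence intervals to exclude a meaningful benefit.

Next, replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where d_k is the distance between targets and λ is retention, between zero and one. Compare g = 1, g = exp(−d/σ), and g = 1 only at zero distance, using AIC from each volunteer's maximum-likelihood fits.

Evidence for delayed transfer is thin, so check your predictions on held-out blocks.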